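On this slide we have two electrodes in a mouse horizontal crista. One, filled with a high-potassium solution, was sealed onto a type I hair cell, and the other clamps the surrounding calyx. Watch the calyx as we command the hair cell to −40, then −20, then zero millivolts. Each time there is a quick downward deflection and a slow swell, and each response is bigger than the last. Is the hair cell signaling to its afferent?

Most people say yes because the response is graded and time-locked, but a pipette that has lost its seal can manage that by ejecting potassium. So look at that electrode's raw current in these same sweeps. Do small steps charge a membrane? Do large ones activate channels and leave tails? If you see only a resistor, discard the sweeps. Next, examine the calyx. Mirror-image jumps at onset and offset point to artifact, as does a slow time constant matching its own ten-millivolt step response. Claim transmission only with a demonstrably intact hair cell.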